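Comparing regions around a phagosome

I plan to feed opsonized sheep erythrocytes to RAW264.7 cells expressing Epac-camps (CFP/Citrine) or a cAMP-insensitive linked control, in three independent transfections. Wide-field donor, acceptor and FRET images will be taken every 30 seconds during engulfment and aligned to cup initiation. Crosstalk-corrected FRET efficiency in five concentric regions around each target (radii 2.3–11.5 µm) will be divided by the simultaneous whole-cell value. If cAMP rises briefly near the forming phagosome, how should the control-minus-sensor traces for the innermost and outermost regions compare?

The sign follows from how Epac-camps works: binding cAMP lowers its FRET efficiency. A local rise therefore pulls the sensor's region-to-whole-cell ratio below its baseline, while the linked control should stay near one.

Unequal bleaching of CFP and Citrine could shift apparent FRET, but both probes diffuse through the cytoplasm between frames, and wide-field illumination covers the whole cell. Dividing by the simultaneous whole-cell value removes most of that drift. To mimic your signal, bleaching would have to be local, construct-specific, timed to cup formation and then reverse, which is unlikely. Thin cytoplasm at the cup and haemoglobin absorption could distort local intensities, but the control shares the same geometry and fluorophores, so subtraction should largely remove those effects too.

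You should see a small, transient positive peak in the innermost control-minus-sensor trace, starting around cup formation and fading over the next few minutes as engulfment finishes. The outermost trace should stay near zero, or dip very slightly negative because the local response also lowers the sensor's whole-cell denominator. That contrast would support a brief cAMP rise near the phagosome relative to the rest of the cell.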